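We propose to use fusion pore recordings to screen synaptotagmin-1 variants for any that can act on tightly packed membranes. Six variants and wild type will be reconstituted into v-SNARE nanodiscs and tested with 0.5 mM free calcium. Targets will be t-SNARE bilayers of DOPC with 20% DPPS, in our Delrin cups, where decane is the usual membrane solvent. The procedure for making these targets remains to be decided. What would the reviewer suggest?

This screen depends on a barrier built from one component, and on a solvent to put it there. Where the component scarcely dissolves, the barrier can be weaker than specified without any visible sign. Replacing it with something easier to handle can remove the barrier altogether.

Decane is a poor solvent for DPPS. Painted targets would fail or contain an uncertain, reduced amount, so variants would be ranked against a challenge they never properly faced. With DOPS, the saturated packing is gone and even wild type prolongs openings over a hundredfold, so ordinary activity could look like a hit. Added cholesterol, at about 25%, also removes the barrier.

The proposal should keep DPPS and specify aqueous delivery. Suspend DOPC and DPPS in pure water at 24 and 6 mM. For each cup, blend 5 µL with 1 µL of t-SNARE liposomes, place it over the aperture, and dry horizontally under vacuum for 60 minutes. Mount at once, add buffer inside, and press the top until a little passes through. Fill the outer chamber, reseal by brushing with plain decane, and wash away loose material. Accept hits only if wild type stays unresponsive on these targets while responding on DOPS targets made the same way.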